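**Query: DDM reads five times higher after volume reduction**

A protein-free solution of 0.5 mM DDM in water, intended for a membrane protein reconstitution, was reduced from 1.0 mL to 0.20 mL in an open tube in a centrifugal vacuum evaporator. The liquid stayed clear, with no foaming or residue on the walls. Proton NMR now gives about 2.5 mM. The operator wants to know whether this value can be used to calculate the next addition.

Readings like this arise when water leaves a solution and a nonvolatile solute stays behind. The amount of DDM is unchanged, so its concentration rises in proportion to the fall in volume: 0.5 mM × 1.0 / 0.20 = 2.5 mM.

That simple scaling becomes unreliable when the volume is reduced through an ultrafiltration membrane. Detergent can then leave in the filtrate, to an extent that depends on the device and starting concentration and cannot be read from micelle mass and cutoff. Dilute DDM, for example, passes through 50 kDa polyethersulfone concentrators but accumulates in 50 kDa cellulose ones.

This sample was evaporated in a tube. There was no membrane and no filtrate, and nothing suggests loss by foaming or drying onto the walls. No retention factor or control spin is needed.

**Action:** Accept 2.5 mM and record 0.50 µmol of DDM in the tube. Calculate the next addition as usual, with stock volume = (target concentration × mixture volume − amount present) / (stock concentration − target concentration).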